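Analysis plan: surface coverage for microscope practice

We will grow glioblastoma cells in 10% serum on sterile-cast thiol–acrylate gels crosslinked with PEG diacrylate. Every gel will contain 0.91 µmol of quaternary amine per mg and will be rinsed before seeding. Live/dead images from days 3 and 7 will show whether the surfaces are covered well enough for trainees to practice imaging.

Preparation would matter if we were asking whether cells need charge. Rinsing alone leaves neutral gels poorly colonized, whereas days of water dialysis followed by ethanol raise their one-week live counts about tenfold, to the level of highly charged gels.

Our only formulation is already highly charged, and at that charge the treatment adds no live cells and leaves more dead ones. We will therefore wash three times in PBS, equilibrate in medium for 1 hour at 37°C, seed, and report counts and coverage on the rinsed gels as planned.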